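A mouse T cell displaying little antigen receptor can pass for an innate lymphoid cell, because both carry the reporter used for counting. Staining for a second marker, CD5, exposes the intruders, whose share differs among tissues.

In flies, a genetic driver used to silence heart genes can also damage wings, probably by acting in their accessory pumps. The resulting deaths exaggerate the cost of heart dysfunction. Both tools select more widely than their users intend.

**Exercise**

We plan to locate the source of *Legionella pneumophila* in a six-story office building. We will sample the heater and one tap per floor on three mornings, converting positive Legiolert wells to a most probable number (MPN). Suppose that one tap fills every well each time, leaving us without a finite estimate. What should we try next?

**Solution**

A positive well corresponds to the reporter or driver, and other bacteria that trigger it correspond to the T cells or wing pumps. Dilution might bring the count into range, but could simply measure the wrong organism and send the search to the wrong floor.

Legiolert false positives can repeatedly overwhelm one tap while the heater gives true positives. Keep every tray until randomly chosen positive wells of both sizes have been sampled under BSL-2 containment and tested by species-specific PCR. If any fail, test the rest and recalculate from confirmed large and small wells. Unlike a cell count, an MPN cannot be multiplied by the confirmed fraction, because it is nonlinear and saturation gives only a lower bound. If trays are already gone, label their readings presumptive and resample.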